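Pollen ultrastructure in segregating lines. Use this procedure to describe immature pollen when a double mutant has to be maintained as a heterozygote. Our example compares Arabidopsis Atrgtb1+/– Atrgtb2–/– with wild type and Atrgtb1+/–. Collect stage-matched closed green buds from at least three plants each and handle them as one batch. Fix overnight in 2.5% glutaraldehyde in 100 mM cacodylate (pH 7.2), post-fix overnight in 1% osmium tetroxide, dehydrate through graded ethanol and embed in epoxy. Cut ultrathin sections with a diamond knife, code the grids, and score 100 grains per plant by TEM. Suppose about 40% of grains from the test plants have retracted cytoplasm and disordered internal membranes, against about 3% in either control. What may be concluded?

Retracted cytoplasm makes me think first of processing damage, since pollen walls slow fixative entry and dehydration can shrink the contents. But the buds were stage-matched and handled together, and both controls show only about 3% damage. Processing would have to be over ten times more damaging in the test plants alone. Mutant grains might be more fragile, so that fixation exaggerates their appearance, but that would still be a defect caused by genotype.

Next I ask which grains are affected. An Atrgtb1+/– Atrgtb2–/– plant should make half double-mutant pollen and half lacking only RGTB2. About 40% is reasonably near that half, allowing for grains that have not yet deteriorated or sections that miss the damage. Could loss of RGTB2 alone, or a weakened parental tapetum, be responsible? Neither control excludes this, but both causes would act on all grains in an anther, so a mixture of normal and abnormal grains near one to one is more simply explained by segregation. An Atrgtb2–/– sample would test the single-mutant alternative directly.

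I would conclude that these plants have a real defect in immature pollen ultrastructure, at a frequency consistent with most double-mutant grains being affected and with the two genes acting redundantly in pollen development. Because TEM does not genotype grains, identifying the abnormal ones as double mutants remains a reasonable inference, and I would describe the retraction as their appearance after fixation.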